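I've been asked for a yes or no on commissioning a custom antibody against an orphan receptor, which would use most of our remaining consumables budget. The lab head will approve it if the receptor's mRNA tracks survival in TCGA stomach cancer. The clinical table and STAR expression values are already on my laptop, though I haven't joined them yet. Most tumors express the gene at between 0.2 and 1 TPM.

This purchase would rest on very few reads per tumor. Another standard pipeline could rank these patients quite differently and turn my yes into a no.

So STAR stays primary, and I'll add Xena's legacy RSEM values, which are already logged. I'll keep patients found in both, measure rank correlation and median-split agreement, z-score each source, and run one Cox specification on each. My memo will give both hazard ratios per standard deviation with intervals. If they lead to different decisions, I'll say the case for buying depends on processing, however attractive one p-value looks.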